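Waiting is reaction time for any mixture that has not been stabilised. A compound crystallising for weeks from aqueous ethanol can have its trifluoromethyl group converted into a carboxylic acid. The crystals may look excellent, yet they contain something made during the wait.

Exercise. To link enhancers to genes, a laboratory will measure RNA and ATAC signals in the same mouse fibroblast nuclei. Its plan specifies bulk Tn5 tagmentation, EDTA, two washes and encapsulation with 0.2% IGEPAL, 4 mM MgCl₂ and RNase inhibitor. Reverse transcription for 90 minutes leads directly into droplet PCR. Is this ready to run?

Solution. This plan also holds a finished product in reactive surroundings, where later products can form and be taken for original ones. The droplet stands in for the crystallisation vial, although the likely culprits are different: residual Tn5, revived by magnesium, and free adapters that prime amplification. Their background could bury weak enhancers and hide real links.

The mix needs amending. Its 4 mM MgCl₂ gives more RNA than 2 mM, but a lower fraction of ATAC reads in peaks. Shortening the wait would sacrifice RNA, so instead include 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter-complementary oligonucleotide in the droplets. Proceed once a depth-matched pilot shows a peak fraction near that at 2 mM, with RNA recovery undiminished.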